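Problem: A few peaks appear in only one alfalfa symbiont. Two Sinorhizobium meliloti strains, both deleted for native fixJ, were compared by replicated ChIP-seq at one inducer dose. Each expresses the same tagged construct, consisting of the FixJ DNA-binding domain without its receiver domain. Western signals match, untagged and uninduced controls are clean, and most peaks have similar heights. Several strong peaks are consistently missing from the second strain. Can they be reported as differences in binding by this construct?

Yes, after the ordinary checks. Matching protein at one dose can mislead when a response regulator's binding depends on phosphorylation. Its phosphorylated fraction may differ about fivefold between strains and obscure sites in either. That situation calls for low and high induction in every strain, Phos-tag measurements, and separate comparisons of promoter and non-promoter enrichment. Experience with that approach is mixed across laboratories, so anyone using it should check their regulator in a kinase-deficient mutant.

Here, the construct lacks the receiver domain, which contains the phosphorylated aspartate. Differences in phosphorylation at that residue cannot explain the missing peaks, and the existing design is adequate.

Apply the same thresholds to both strains, such as enrichment above four and an irreproducible discovery rate below 0.05. Inspect each missing site at a relaxed enrichment cutoff, and confirm that reads can map there. Then align the regions to look for absent genes or changed binding motifs. Report the reproducible differences as strain-specific binding by the construct, and consult expression data before claiming any effect on regulation.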